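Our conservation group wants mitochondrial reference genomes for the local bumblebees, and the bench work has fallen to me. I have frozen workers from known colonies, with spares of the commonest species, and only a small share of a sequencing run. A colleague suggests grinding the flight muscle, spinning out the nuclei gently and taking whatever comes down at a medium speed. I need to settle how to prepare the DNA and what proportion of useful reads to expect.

A rushed preparation would label the medium-speed pellet "mitochondria" when it might be no richer in mtDNA than the bee itself. In moth thorax, a lot of nuclear DNA gets past 1,000 × g and settles at 6,000 × g, leaving the better material in suspension. The evidence is narrow and bees may differ, so I'll find the right force using my spares.

1. I'll Dounce three thoraces from sisters in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and put a little aside as my baseline.
2. I'll remove cuticle at 1,000 × g and keep the liquid. This and all later spins will last 10 minutes at 4 °C.
3. I'll divide the liquid four ways and spin at 2,000, 4,000, 6,000 or 8,000 × g. This choice matters most, since too little force leaves nuclear material floating and too much takes the mitochondria down with it. These pellets are only for checking.
4. I'll transfer each supernatant to a clean tube and collect my candidate library material at 13,000 × g.
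5. I'll extract all eight pellets and the baseline, then run qPCR for one mitochondrial and one single-copy nuclear gene. With ΔCt = Ct(nuclear) − Ct(mitochondrial), enrichment is E = 2^(ΔCt of pellet − ΔCt of baseline).
6. I'll take the force whose final pellet has the greatest E while still providing enough DNA for a library, and recheck it for each additional species.
7. I'll predict the useful read share as Ep/(1 − p + Ep), where p is the mitochondrial read fraction without enrichment. If p were 0.01 and E were 30, that would be about 23%.

That prediction may be optimistic, so I'll lightly sequence a baseline and a final pellet before promising the group any coverage.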